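Why might equally repeatable evolution receive unequal scores? Replicate populations are compared by the fraction of their mutated genes that they share. Short-lived mutations confined to one population add to the total but not to the overlap, so treatments with more of them appear more divergent.

An incidental trait that enters a score can single out whichever group has most of it.

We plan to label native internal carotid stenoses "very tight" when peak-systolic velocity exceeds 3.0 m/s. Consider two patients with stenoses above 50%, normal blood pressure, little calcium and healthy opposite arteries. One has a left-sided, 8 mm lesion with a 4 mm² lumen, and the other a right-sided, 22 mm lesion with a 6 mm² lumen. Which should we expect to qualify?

Velocity replaces apparent divergence here, and length replaces the short-lived mutations, although the carotid effect is empirical and unexplained. Beyond about 7 mm, extra length can raise velocity at fixed area, despite the added resistance. The relation PSV = 0.31 × length/area + 2.02 gives roughly 2.6 and 3.2 m/s, so the wider lumen may be the only one labelled.

Record each narrowing's full diastolic length in its longest view, and classify by area estimated from this relation, provided velocity is well above 2.02 m/s. Individual estimates are rough and laboratories disagree, so first check against reference imaging that including length reduces misclassification.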